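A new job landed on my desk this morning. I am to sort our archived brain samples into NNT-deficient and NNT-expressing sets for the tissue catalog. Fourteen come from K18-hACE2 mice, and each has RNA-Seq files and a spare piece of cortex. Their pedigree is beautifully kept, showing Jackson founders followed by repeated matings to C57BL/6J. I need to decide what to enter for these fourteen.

The routine answer is to mark them all deficient from the pedigree, but a pedigree does not show which allele each pup received. The line's SJL/J ancestors had intact Nnt. Jackson-derived animals may still have it, and backcrossing can leave carriers behind. I have no verified parental genotypes, so I need fourteen individual calls.

Total Nnt expression will not help, as the mutant allele is transcribed. Instead, I will count raw read pairs with exact 31-base matches to retained exon 2 and deleted exon 9. Both targets must come from a full-length transcript, with the numbering checked against the deletion.

Solid counts for both will identify a carrier. Abundant exon 2 alone will indicate deficiency, provided I had enough depth. For that, I want exon 2 count × the exon 9/exon 2 ratio in similar carrier libraries ÷ 2 to be comfortably over five. Sparse libraries stay unassigned.

PCR for both alleles on the spare cortex will decide unclear cases and zygosity. Only then will I catalog expected NNT protein, keeping the pedigree in its own field.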